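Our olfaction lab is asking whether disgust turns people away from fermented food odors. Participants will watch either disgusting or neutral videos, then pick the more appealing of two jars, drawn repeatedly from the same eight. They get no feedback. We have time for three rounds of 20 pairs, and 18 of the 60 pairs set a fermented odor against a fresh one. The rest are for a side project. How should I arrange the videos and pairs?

The natural first draft is a video before every round, followed by six fermented-versus-fresh pairs mixed among the others. That can produce convincing disgust ratings all session while the effect on jar choices dwindles. Averaging the rounds may then sacrifice a third to a half of the effect, and halving an effect roughly quadruples the sample needed.

Instead, present all 18 key pairs right after the first video, along with two fillers. Give rounds two and three to the side project, and warn its owner that mood effects there will probably look too small. Register the comparison between groups in round one as your main test.

This advice rests on sparse evidence, and nobody knows why the effect fades, although growing familiarity with the stimuli may contribute. To check it for odors, run a pilot with key pairs counterbalanced across rounds, and plot the gap between the groups' choices by round and by position within each round. Return to an even spread if that gap clearly holds steady. Steady disgust ratings alone would not justify doing so.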